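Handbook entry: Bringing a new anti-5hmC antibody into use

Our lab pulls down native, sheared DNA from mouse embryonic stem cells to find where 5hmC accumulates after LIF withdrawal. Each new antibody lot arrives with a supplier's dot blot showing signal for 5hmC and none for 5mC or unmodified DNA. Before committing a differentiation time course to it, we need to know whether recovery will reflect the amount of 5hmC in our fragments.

The decisive test compares hmC facing mC across a CpG with hmC facing unmodified C. Both contain one hmC, yet an antibody can bind the first well and almost ignore the second. The supplier's blot cannot reveal this.

1. Make labelled single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Keep everything else identical so that differences belong to the dyad.
2. Anneal with excess unlabelled strand, because leftover labelled strand can imitate duplex binding. Include single-stranded hmC DNA as a positive control, since some monoclonals bind single strands but fail on duplexes.
3. Mix about 0.75 nM probe with polyclonal at 1:100 and 1:200, adding a few micromolar competitor duplex to absorb nonspecific binding. Incubate overnight at 4°C, then run a cold native gel to preserve complexes.
4. Titrate the antibody and calculate fraction bound as shifted/(shifted + free). **Compare hmC/mC directly with hmC/C.** A gap without appreciable mC/mC binding shows dependence on the partner strand. An unshifted mC/mC probe alone is insufficient, because mC can help recognition while being a poor target itself.
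5. For overall hmC maps, denature before immunoprecipitation and include an IgG control. This removes the partner and forfeits dyad information. A biased lot would probably undercount hmC/C in native DNA, even with extra antibody.
6. For hmC/mC maps, use the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N, because an antibody that also binds hmC/hmC cannot isolate one dyad. The domain favours hmC/mC only about tenfold over abundant mC/mC, so capture T4 β-glucosyltransferase-treated DNA in parallel. Glucosylation blocks hmC/mC binding, making persistent peaks possible background.

Evidence for the antibody bias is limited to one polyclonal on short probes, and the mechanism is unknown. Measure it for each lot in a relevant sequence context.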